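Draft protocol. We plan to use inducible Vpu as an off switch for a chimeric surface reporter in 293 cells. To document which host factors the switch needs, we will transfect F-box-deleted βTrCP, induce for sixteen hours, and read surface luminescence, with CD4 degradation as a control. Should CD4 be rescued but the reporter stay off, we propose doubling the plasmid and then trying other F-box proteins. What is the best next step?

Comments. Both fallbacks assume that enough of a competing fragment will expose any process that needs the intact protein. But such a fragment may interfere with only certain targets, and a control can't reveal which others it misses.

With Vpu, F-box-deleted βTrCP can rescue one substrate while a second, equally dependent on the ligase, stays suppressed throughout a titration. The mechanism is unresolved. Your reporter could be such a target, leaving an essential factor out of the switch's specification. Replace the fallbacks as follows.

1. Try MLN4924 and dominant-negative Cullin1. Rescue by both implicates an SCF ligase, with βTrCP still eligible.
2. Knock out βTrCP1 and βTrCP2 together, sequence every allele, and confirm CD4 rescue.
3. Restore each paralog in its own stable line. Be sure to obtain βTrCP2, Vpu's main partner against CD4 and tetherin.
4. Divide uninduced by induced luminescence for each line. Dependence should give nearly one in the knockout and a higher value with the relevant add-back.
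5. Repeat with Vpu's ligase-binding serine mutant. It should resemble wild type in the knockout, but allow for a residual difference from impaired AP-1/AP-2 binding.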